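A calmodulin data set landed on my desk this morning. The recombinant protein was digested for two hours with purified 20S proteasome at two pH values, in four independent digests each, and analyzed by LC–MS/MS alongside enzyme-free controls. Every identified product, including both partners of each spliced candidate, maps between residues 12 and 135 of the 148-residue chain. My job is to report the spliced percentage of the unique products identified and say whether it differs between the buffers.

A fragment that keeps an original substrate end takes one cut to release, while an internal fragment takes two. That is probably why products containing an end are spliced about half the time and internal products only about one time in eight. It matters when a list mixes the two classes, as with short synthetic peptides, whose many terminal products inflate the pooled percentage. In that case I would calculate the classes separately.

Do I have such a mixture? Nothing in either buffer includes residue 1 or residue 148, even as part of a splice partner. The terminal class is empty, so the pooled percentage already is the internal percentage. The other concern with synthetic peptides is that faulty synthesis products get digested into apparent splices. This protein was expressed in cells, so there are no failed chemical couplings to trace and no second synthesis to order.

The ordinary calculation will do, and I will go through it in this order.

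1. I will process all runs with the same search settings, minimum peptide length and confidence threshold.
2. I will remove products that also appear in the enzyme-free controls.
3. I will inspect the spliced assignments and set aside any that an ordinary cleavage product explains equally well.
4. I will collapse repeated identifications so that each sequence counts once per digest.
5. I will divide the number of unique spliced products by the number of all unique products in each digest.
6. I will report the mean for each buffer and the difference between them with a confidence interval, treating the independent digests as the replicates.

In the write-up I will state the region covered and the search settings, since another pipeline could give a different level. I will also say that the percentage describes the variety of sequences detected and does not measure how much of the protein became spliced material.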